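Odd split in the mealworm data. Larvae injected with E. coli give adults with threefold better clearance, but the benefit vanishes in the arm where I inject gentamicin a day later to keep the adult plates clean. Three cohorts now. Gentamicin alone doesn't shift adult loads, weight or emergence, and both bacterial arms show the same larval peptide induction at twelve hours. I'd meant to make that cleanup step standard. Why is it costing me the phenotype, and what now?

Protection probably needs a stimulus that persists beyond the first day, possibly into adulthood, and once killed, the bacteria can be degraded. Your twelve-hour readout precedes the gentamicin, so it would miss a response cut short. Drop the cleanup for now.

1. Plate surface-sterilised larvae, pupae and unchallenged adults from both arms, and measure adult peptide expression. Surviving E. coli with raised peptides would suggest ongoing stimulation rather than memory.
2. Give gentamicin on day one, day four or after emergence, with matched saline injections, and confirm clearance. If adult treatment abolishes protection, continuing stimulation is probably required. If only early treatment does, exposure length matters.
3. Try repeated heat-killed doses to see whether prolonged stimulation suffices in mealworms. These may not last through metamorphosis, so also try undegradable beads (1 µm carboxylate-modified microspheres, starting at 0.2% solids in PBS).

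For clean counts, challenge with a resistance-marked strain and plate on selective agar that excludes the priming strain.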